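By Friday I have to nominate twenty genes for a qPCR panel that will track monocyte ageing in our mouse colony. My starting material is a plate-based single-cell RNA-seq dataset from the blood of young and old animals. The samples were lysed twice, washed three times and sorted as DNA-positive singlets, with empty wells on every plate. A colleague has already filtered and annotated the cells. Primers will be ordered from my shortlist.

The panel will only be as good as the age comparison behind it, and I cannot assume those wells contain monocytes alone. Red cells and reticulocytes that escape lysis have no nucleus, so the DNA gate lets them travel with a leukocyte. Perhaps 40% of accepted wells could contain haemoglobin RNA, occasionally rivalling the strongest housekeeping genes. If old blood carries more, a simple ranking could promote globins and make other genes seem to decline. We would be buying primers to measure carryover.

First, I will compute each well's average of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, together with the ratio of globin counts to total counts.

Next, I will inspect histograms of that average and the four separate genes. Higher peaks standing apart from zero, with all four genes elevated, would suggest co-sorting. A flat background extending to the empty wells would suggest free RNA instead. I will place tier boundaries at the troughs I actually see, or retain the numerical score if none appear. The tiers will be categorical, since I cannot tell red-cell number from maturity.

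I will then keep all unambiguous monocytes with enough counts outside the globins. Treating positives as outliers would throw away too many useful cells.

The ranking itself will come from a model containing both age and tier, with cells grouped by mouse. That is where this work changes which primers we order. Any comparison of detected gene numbers gets the same covariate.

Finally, I will cross-tabulate tier against mouse, plate and age, and check that no apparent ageing cluster is simply a globin tier. Support for the expected frequency is limited, and the gain from adjustment is unmeasured, so I will report our own rate and shortlist only genes whose age effect persists in globin-free monocytes.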